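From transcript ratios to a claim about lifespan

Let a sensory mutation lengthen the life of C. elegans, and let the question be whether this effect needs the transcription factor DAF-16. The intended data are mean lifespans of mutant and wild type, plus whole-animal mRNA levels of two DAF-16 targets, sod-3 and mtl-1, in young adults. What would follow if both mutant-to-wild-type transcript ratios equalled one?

A factor can be necessary without its usual targets rising: daf-10(m79) worms at 20°C need DAF-16 for most of their lifespan gain, yet whole young adults induce neither gene. Ratios of one therefore cannot establish independence, whichever way this mutant turns out.

Necessity concerns what happens upon removal, so introduce a daf-16 null allele. With L denoting mean lifespan, define A = L(mutant)/L(wild type) − 1 and B = L(double mutant)/L(null) − 1. Any proportional shortening common to both null strains cancels, so independence predicts B = A. Measure all four strains, and conclude dependence when B is reliably smaller.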